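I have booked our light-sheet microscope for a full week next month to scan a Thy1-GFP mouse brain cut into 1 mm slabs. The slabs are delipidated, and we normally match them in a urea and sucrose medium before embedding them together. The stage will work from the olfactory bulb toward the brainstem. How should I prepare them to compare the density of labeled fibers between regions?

A quick analysis could report sparse brainstem fibers merely because they were imaged last. Even in a compatible medium, GFP weakens at room temperature and bleaches during scanning. Your most useful change is to keep 1% EDTP (Quadrol, which is different from EDTA) around the tissue throughout. Expect nearly half again as much signal and slower fading.

Combine, by weight, 25% urea, 22.5% sucrose, 22.5% antipyrine, 10% triethanolamine, 1% EDTP and 19% water, then measure the refractive index. Resist adding extra EDTP, which can alter tissue size. Soak the slabs in the dark at 25 °C with daily changes until transparent. Embed them in 2% agarose made in that solution, set it at 4 °C and fill the chamber with the same solution so that the additive stays in.

The weeklong benefit is not well measured, so rehearse on adjacent slices with and without EDTP, including a pH-matched control. Compare signal retention and dimensions. Protection is incomplete, so use modest laser power and finish by rescanning your first olfactory bulb tile.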